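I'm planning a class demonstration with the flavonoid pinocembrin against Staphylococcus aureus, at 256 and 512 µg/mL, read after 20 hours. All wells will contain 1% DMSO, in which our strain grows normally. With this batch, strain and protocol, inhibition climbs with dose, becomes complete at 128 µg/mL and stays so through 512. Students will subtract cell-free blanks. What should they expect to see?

You can dismiss solvent toxicity, since your strain tolerates that much DMSO.

Using only large doses of a greasy compound did make me pause, because such compounds can lose effect at the top of their range, perhaps by aggregating. Certain flavonols let S. aureus grow at two to four times a dose that stops it, though reports conflict and this has to be checked strain by strain.

For that to spoil a demonstration, however, the response must turn downward somewhere in the doses used. Yours is already known to hold through 512 µg/mL, in keeping with the ordinary behaviour of pinocembrin, which is a flavanone.

Keep your two concentrations. Students should find dense growth in the solvent controls and, after subtracting the blanks, none at either dose.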